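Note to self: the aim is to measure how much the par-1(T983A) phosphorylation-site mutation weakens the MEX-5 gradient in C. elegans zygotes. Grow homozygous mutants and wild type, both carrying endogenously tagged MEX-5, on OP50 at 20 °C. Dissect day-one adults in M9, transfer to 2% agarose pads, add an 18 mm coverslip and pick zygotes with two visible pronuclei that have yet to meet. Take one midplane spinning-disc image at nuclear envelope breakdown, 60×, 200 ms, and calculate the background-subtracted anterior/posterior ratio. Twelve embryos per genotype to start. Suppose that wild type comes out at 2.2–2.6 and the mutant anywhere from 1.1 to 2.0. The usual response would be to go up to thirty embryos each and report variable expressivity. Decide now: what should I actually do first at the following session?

The ranges do not overlap, so the mutant gradient looks weaker under these conditions. What I doubt is whether the spread from nearly flat to nearly normal belongs to the mutation alone. Thirty embryos would reproduce a handling effect as faithfully as a genetic one.

Both strains carry the same tag and share the optics, so noise, focal plane and background subtraction should scatter wild type too, yet it stays within 2.2 to 2.6. One exposure makes bleaching negligible. Imaging at nuclear envelope breakdown aligns the stages even if the mutant develops at a different pace, and maternal age and growth temperature are matched.

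The mount is nominally matched too, but its effect may not be. A coverslip on agarose squeezes embryos by an amount that varies with pad thickness and liquid volume. I am mounting before the pronuclei meet, so that squeeze acts while the gradient is still developing. Wild type tolerates it, with its polarity feedback intact. T983A removes the site through which PKC-3 excludes PAR-1 from the anterior, so the remaining asymmetry could be more sensitive to changes in shape or cortical flow. The tight wild-type range therefore cannot clear the mount. Variable compression is only a risk, but it could affect both the spread and the average weakening I want to measure, and testing it costs one session.

I am fairly sure that this comparison should come before scaling up, though I cannot predict its result. Next session I will image both genotypes on the usual pads and in chambers with spacers thicker than the embryo, alternating mounts and aiming for about eight embryos per group. If uncompressed mutants tighten or shift relative to wild type, I will collect the full set uncompressed. If they look the same, I will go to thirty and report the variability.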